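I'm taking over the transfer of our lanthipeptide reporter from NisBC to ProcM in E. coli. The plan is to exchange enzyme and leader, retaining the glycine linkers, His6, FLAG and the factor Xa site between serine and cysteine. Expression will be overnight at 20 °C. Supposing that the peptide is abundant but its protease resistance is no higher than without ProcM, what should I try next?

I'd be tempted to redesign the ring, but the peptide also carries pieces that are there purely so I can see it, and the new enzyme has never been offered them. Labels can change a molecule's interactions however much of it is made. People developing fluorescent binding assays sometimes find that a dye makes their peptide insoluble, for reasons unknown, and get around it by changing the labelled reagent.

My equivalent of that dye is the pair of tags. If one obstructs modification, every new ring could inherit the fault, and I'd abandon a functioning enzyme.

ProcM sees the tags as substrate, and FLAG can stop it cyclizing a reporter that NisBC accepts, probably because FLAG is highly acidic. The more neutral HA can rescue this. I'll replace only FLAG with HA and compare the two, each against its enzyme-free control. Only if HA also fails will I try a natural substrate, looking for 18 Da lost per dehydration and confirming rings by fragmentation.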